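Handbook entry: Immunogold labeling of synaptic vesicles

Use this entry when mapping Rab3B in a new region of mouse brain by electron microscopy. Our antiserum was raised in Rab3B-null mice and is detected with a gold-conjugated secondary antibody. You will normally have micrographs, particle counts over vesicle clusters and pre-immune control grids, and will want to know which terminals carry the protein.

1. Before interpreting counts, blot that exact mouse region for every Rab3 paralog, beside purified standards and Rab3B-rich tissue. Where Rab3B is scarce, an abundant relative on the same vesicles could attract all the gold.
2. Test the serum against purified paralogs. Immunized knockouts can make antibodies to relatives they still express, and pre-immune grids cannot reveal these.
3. Label wild-type, Rab3B-null and paralog-null sections together, because lysates average over cell types. Gold persisting without Rab3B marks something else.
4. Until these checks pass, report only vesicle labeling, since location cannot identify the protein.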